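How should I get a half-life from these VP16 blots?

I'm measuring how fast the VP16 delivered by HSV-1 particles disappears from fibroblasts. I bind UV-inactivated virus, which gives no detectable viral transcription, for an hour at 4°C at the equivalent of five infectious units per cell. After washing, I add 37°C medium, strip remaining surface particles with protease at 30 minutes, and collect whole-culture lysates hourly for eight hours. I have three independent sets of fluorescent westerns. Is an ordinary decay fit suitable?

An ordinary decay fit is suitable, and cold binding followed by 37°C is a sensible way to start this experiment.

Bulk HSV-1 time courses become misleading when the signal depends on each cell starting viral gene expression. Those starts are widely scattered even when entry is tightly timed, seemingly because much of the variability comes after delivery to the nucleus. That is when it pays to hold cells at 39°C and increase the multiplicity to roughly 20.

Your particles give no viral transcription, so there is no expression onset to scatter. All the VP16 you measure came in with the inoculum, during a window that is short compared with your eight-hour series. Timing the entry therefore times the process of interest. Raising the temperature could also alter protein turnover, which is the very thing you are measuring.

Start by running a dilution series to confirm that your bands lie in the detector's linear range. Subtract the local background from each VP16 band and divide by the total protein signal in its lane. An uninfected lysate will show whether any host band overlaps it.

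Next, express each value relative to the first sample collected after stripping, and measure time from that sample. For each independent experiment, fit S(t) = A × exp(−kt) and calculate the half-life as ln(2)/k.

Then look at the residuals. If the signal settles above background, try S(t) = A × exp(−kt) + C and report the persistent fraction as well as the half-life of the decaying portion. If less than half has disappeared by the last sample, say that the half-life exceeds your observation window, or collect later samples.

Finally, give the three estimates with their mean and spread. Describe the result as the apparent half-life of cell-associated VP16 from UV-treated particles, since a whole-cell blot also counts any protein still held in endosomes.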